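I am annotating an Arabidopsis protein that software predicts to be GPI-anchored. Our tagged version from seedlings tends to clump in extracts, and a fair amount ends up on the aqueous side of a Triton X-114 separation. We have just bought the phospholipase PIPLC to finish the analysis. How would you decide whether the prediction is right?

Clumping may conceal a lipid, so aqueous signal does not refute the prediction. Begin by bringing unfractionated extract to 3 M guanidine. Dilute about sixfold with Triton X-114 buffer and separate, keeping only the detergent droplet. This removal is essential, because PIPLC may do nothing in the 0.5 M guanidine left by dilution. Dilute the droplet another twelvefold, digest beside an enzyme-free control, and separate again. An anchored protein should leave the detergent only with enzyme. These conditions are unvalidated in plants, so follow a known PIPLC-sensitive protein through them too.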